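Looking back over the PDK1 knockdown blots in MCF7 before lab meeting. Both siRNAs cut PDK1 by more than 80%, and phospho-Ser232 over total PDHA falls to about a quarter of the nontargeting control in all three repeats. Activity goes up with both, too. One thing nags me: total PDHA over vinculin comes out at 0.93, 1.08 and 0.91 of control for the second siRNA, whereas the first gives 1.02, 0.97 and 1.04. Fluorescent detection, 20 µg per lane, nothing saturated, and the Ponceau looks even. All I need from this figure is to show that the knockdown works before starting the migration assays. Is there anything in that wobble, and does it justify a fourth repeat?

No, there's nothing in that wobble, and it doesn't justify a fourth repeat. The second siRNA averages 0.97 of control and the first 1.01, with values on both sides of 1 for each. Scatter of about 10% is normal for a good quantitative western, and three points apiece can't tell you that one siRNA is more variable. It's also tiny beside a fourfold drop in phosphorylation, which you've already normalized to total PDHA.

Two siRNAs each deplete PDK1, reduce phosphorylation of its target and raise PDH activity, which is a convincing validation. For lab meeting, show one representative blot with the three repeats plotted as individual points, and describe total PDHA as essentially unchanged. Then go ahead with the migration assays using both siRNAs.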